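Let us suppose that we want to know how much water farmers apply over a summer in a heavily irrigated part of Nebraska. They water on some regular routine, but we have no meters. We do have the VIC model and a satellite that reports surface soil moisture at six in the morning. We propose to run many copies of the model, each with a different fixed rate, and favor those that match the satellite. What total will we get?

A specialist would notice at once that the farmers turn their water on and off, while our model copies never do. At six in the morning, ground watered in pulses is wetter than ground given an equal amount without a break. Our copies have only one way to get wetter, which is to use more water.

How much more? In VIC simulations of this landscape, expect an excess of about half if the routine is every morning, and about a third if it is twice a week. The estimates will still rise and fall in the right weeks, so a splendid correlation tells you nothing about the total.

The cure is to make the copies water when the farmers do, on the same days and at the same hours. With realistic satellite noise and sampling, you are then usually left with a bias of about fifteen percent or less.

Now, laboratories do not all agree on this effect, so try it in your own model. Apply one total continuously, then on each believable routine, and average the moisture at the times the satellite looks. Make one more continuous run with a different total. The change in moisture over the change in water is your sensitivity, S. Subtract the original continuous moisture from each routine's moisture and divide by S. As long as the response is roughly linear, that is your irrigation error.

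Two other things deserve attention. Noise can raise estimates even with perfect timing, especially when irrigation is below about four times rainfall, so use windows of about twenty-four days instead of ten. And look for a model–satellite offset on similar unirrigated land, since anything beyond 0.01 cubic centimeters per cubic centimeter moves this total by over a fifth.

Then decide. If you can live with the timing error, keep the fixed rate. If you cannot, find out the routine and use it. And if nobody can tell you the routine, retrieve under each believable one and report the spread.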